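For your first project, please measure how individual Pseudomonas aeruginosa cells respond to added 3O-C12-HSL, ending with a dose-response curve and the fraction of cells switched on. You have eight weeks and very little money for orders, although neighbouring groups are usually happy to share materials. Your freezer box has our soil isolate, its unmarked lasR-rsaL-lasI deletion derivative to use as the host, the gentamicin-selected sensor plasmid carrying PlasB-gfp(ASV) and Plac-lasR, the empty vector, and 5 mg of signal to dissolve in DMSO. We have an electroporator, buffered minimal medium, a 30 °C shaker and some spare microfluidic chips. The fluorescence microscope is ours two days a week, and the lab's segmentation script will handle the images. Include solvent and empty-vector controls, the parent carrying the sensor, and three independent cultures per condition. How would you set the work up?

My host has lost its receptor as well as its synthase, so every measurement depends on Plac-lasR. Which control shows that this part works? None does, because the parent could glow using its chromosomal LasR. Plac comes from E. coli, and being unrepressed does not establish that it is strong enough in our soil isolate. It may work, but expression can differ between strains and laboratories, so I need to check ours.

As soon as I have transformants, I will give the deletion host solvent or 10 µM signal and follow it for at least six hours. Meanwhile, I will ask our neighbours for a lasI mutant with lasR intact and test it with the same plasmid. If only that strain responds, inadequate LasR is a likely cause, and it becomes my host.

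With a responding host, I will image three independent cultures from 1 nM to at least 10 µM, with equal DMSO and the requested controls, reporting median intensity and the fraction above solvent background.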